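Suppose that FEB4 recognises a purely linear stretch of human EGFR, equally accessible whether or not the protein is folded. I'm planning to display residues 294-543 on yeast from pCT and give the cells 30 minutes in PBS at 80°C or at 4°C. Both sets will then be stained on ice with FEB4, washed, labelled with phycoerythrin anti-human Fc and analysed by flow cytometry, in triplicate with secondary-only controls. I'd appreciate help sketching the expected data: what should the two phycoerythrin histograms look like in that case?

Let's follow the fragment through the heating. It is fused to Aga2p, which is disulfide-bonded to Aga1p, itself anchored covalently in the cell wall. At 80°C we kill the yeast and unfold the fragment, but the cells remain intact particles.

Could we cleave or strip the target and lose signal that way? We would have to lose roughly half of it to see a convincing shift on a log axis. With no reductant and near-neutral pH, peptide bonds and those disulfides should largely survive 30 minutes, so any loss should be modest. Staining the C-terminal c-myc tag, if present, would confirm retention. Dead cells can also be stickier or more autofluorescent, but that should be small beside a good display signal, and our heated secondary-only control will show it.

So we draw two nearly superimposable histograms. Each has a bright phycoerythrin peak, roughly one to two logs above background, and a negative peak from the non-displaying cells usual in pCT cultures, which lines up with its secondary-only control. The positive fraction and its median fluorescence should be similar at 80°C and 4°C, although we may need to adjust the scatter gate for the heated cells.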